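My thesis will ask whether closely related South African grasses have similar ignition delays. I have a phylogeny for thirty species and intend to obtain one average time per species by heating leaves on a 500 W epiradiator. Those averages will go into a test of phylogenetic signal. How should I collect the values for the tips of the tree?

**Best answer:** The usual procedure, timing leaves dropped onto the silica, gives you no trait to map. Informal observation shows that grasses flare immediately there, so your tree would carry little except handling noise.

Instead, suspend 2-mm wire mesh 1 cm above the silica and confirm 370–400 °C at the unloaded mesh. Add 0.2 g of leaf in 2-cm pieces, filming at 25 frames per second. Placement to first flame takes around one to four seconds, with real differences among species. Average those times and run your phylogenetic test on them, calling the trait leaf ignition delay.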